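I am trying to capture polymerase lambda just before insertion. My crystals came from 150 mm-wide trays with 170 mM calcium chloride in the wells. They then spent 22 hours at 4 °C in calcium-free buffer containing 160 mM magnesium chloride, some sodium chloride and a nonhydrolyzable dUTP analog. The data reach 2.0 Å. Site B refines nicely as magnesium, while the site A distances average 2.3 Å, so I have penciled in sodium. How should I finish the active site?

The 170 mM calcium in your growth condition matters most. Calcium can still hold about three quarters of site A after a day in magnesium, even when B has exchanged completely. Visible product with a reactive nucleotide would not exclude it either. Your 2.3 Å fits a calcium/magnesium mixture as well as it fits sodium.

1. Replace the sodium with alternatives of 0.7 calcium and 0.3 magnesium. This ratio has thin support, so try other starts and check that they converge.
2. Refine with the sum capped at one, B-factors close to the coordinating atoms, and loose distance restraints. Treat B independently.
3. As a cross-check, refine calcium alone to occupancy p. For a full site, the calcium fraction is about (18p − 10)/8, so p near 0.56 requires no calcium.
4. Look for an anomalous peak at A. Trust its absence only if sulfur or phosphorus peaks appear.

Keep sodium if there is no excess scattering and the distances stay long. Otherwise, report the mixture with approximate occupancies.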